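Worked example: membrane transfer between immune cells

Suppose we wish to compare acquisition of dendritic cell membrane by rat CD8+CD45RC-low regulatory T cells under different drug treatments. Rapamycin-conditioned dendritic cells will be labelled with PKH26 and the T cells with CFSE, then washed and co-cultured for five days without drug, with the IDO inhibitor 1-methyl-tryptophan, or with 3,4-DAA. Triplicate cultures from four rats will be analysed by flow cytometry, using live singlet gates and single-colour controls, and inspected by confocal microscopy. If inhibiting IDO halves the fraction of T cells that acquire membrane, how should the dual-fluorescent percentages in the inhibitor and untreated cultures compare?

Your readout counts CFSE-positive cells carrying PKH26, so the question is whether anything else makes or erases those events on a scale that would obscure a twofold change.

PKH26 can reach T cells through leftover dye aggregates or debris, and attached dendritic cells can mimic transfer. Washing, live singlet gates and confocal inspection deal with much of this. Any remaining background would compress the difference: for illustration, true values of 30% and 15% with three points of background read as 33% and 18%. It would need to approach the real signal to mislead you badly. T cells exposed to the final wash from the labelled dendritic cells would give you a useful check. Any effect of labelling on cell behaviour is shared between the arms and should be small at ordinary dye concentrations.

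Division also deserves thought, since inhibiting IDO could release proliferation and dilute both dyes. However, these are regulatory cells stimulated by rapamycin-conditioned dendritic cells, so I would expect limited expansion. CFSE remains detectable through several divisions, and the donor membrane stays available throughout. Your CFSE profiles will show whether one arm has divided much more, provided the gate includes the dimmer cells.

You should expect the dual-fluorescent percentage with 1-methyl-tryptophan to be about half the untreated value, perhaps slightly above half because of background. Express it as a percentage of live CFSE-positive T cells and compare within each rat. It measures membrane acquisition, so a claim about MHC class II specifically would need antibody staining.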